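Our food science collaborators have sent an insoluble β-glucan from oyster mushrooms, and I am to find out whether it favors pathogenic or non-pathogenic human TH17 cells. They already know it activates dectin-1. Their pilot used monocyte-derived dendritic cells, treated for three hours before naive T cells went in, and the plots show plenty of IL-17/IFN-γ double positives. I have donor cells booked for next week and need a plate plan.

The choice that matters most is when the T cells go in. Dectin-1 triggers IFN-β within a couple of hours, but the integrin β8 it induces appears around 8 h and peaks near 16 h. Integrin αvβ8 then works with MMP14 to free active TGF-β, which holds back IFN-γ. Simply repeating the pilot could give me the opposite phenotype to the one fully primed DCs instruct, in every donor.

1. I will divide each donor's DCs into 48 h, 3 h and unstimulated arms. Each gets naive CD4+ cells at 1:1 for five days, followed by restimulation.
2. I will measure active TGF-β with reporter cells at several points, including both T cell additions. An acid-treatment ELISA would show only the total pool and miss the change.
3. A second set of 3 h wells gets 20 ng/ml active TGF-β1. If missing TGF-β explains the pilot, double positives should become a minority.
4. A second set of 48 h wells gets 5 µg/ml antibody blocking TGF-β receptor II, which should bring them back.
5. I will tabulate total IL-17+ frequency and the co-producer fraction, meaning double positives over all IL-17+ cells. The second can swing while the first stays level.
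6. I will sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with the pathogenic markers IFNG, TBX21, IL1R1 and CXCL3. GM-CSF separates them less well.

Should co-producers still dominate at 48 h, I will examine type I interferon. Blocked signaling and excess IFN-β both prevent TGF-β activation, and excess also reduces IL-17+ frequency.

These expectations rest on a few donors in one laboratory, with curdlan and killed Candida, so my reporter time course must decide whether 48 h suits mushroom glucan. Every conclusion I send will specify the priming time, and I will explain that markers cannot establish pathogenicity in vivo.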